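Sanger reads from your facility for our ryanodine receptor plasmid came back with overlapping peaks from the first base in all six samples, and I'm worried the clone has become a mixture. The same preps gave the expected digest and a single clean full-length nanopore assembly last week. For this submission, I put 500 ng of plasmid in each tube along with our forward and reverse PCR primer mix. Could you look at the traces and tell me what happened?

The primer mix almost certainly caused this. Sanger sequencing needs one primer per reaction, and two produce superimposed reads from the first base. I can't view the traces here, but your digest and nanopore result argue against a mixed clone, which would usually read cleanly until the variants diverge.

Resubmit the same preps with forward and reverse primers in separate tubes. Typically, 500 ng of plasmid with 5 to 25 pmol of primer works, but check the submission guidelines, as large plasmids may need more DNA. If a read is still mixed, check for a second primer binding site.

Each read covers only about 800 bases, so if the nanopore consensus matches your map, you may not need Sanger at all.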